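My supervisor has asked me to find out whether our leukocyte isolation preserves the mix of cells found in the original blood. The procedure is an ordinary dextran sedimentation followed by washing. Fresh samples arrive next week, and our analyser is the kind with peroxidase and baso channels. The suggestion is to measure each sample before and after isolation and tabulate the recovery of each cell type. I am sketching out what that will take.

Two automated differentials would mislead me here. The first, on fresh blood, is fine. By the second, isolation will have prompted the neutrophils to give up some myeloperoxidase, pushing part of their cloud into the monocyte region. I would conclude that we lose neutrophils and enrich monocytes even if recovery were perfectly even.

So the isolated cells need identifying without peroxidase. A stained cytospin would serve for the major populations, but I want monocyte recovery too, which favours flow cytometry with lineage markers. Staining the starting blood with the same panel will keep the comparison fair. Totals can still come from the baso channel, as the nuclear signal survives isolation, although it cannot tell lymphocytes from monocytes.

For each type, cell number is total concentration times volume times its fraction. Recovery is the number afterwards divided by the number before. I will hold timing constant and keep spins few.

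Since the staining shift rests on a single laboratory's work, I will also save both sets of cytograms and see whether our neutrophils move towards weaker peroxidase staining.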